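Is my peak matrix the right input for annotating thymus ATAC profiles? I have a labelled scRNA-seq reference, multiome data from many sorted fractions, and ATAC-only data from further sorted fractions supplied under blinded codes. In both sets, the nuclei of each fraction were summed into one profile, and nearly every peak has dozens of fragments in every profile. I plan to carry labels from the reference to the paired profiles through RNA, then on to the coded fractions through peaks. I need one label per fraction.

Dozens of fragments in nearly every peak means your matrices are dense, so go ahead with peaks. When labels pass through paired data to individual nuclei, most peaks are undetected in each nucleus, and summing accessibility by gene can lower error, probably by reducing that sparsity. Pooling nuclei has already done this job for you, and collapsing to genes would discard well-measured distal enhancers. Count both sets over one peak list, normalize them identically, train on the paired profiles, and give each coded fraction its highest-scoring label.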